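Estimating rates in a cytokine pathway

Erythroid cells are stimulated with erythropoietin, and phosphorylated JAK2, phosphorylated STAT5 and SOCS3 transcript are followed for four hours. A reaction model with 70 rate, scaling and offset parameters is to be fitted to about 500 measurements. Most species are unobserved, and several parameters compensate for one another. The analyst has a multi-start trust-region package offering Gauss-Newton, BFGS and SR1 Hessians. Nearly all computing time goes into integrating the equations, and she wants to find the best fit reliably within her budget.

With integration so expensive, solving every subproblem exactly seems a costless refinement. In practice it usually reduces successful starts per gradient evaluation, and a two-dimensional subspace is the better default. The likely explanation is that exact steps inherit more of the Hessian approximation's error. Under Gauss-Newton, mediocre predictions can leave the radius stuck. Under SR1, apparent negative curvature often proves unhelpful.

Each iteration turns the gradient g, approximate Hessian B and radius Δ into a step.

1. Rescale using D = diag(√v), where v lists distances to the finite bounds in the direction of −g. This gives ĝ = Dg and H = DBD + diag(|g|).
2. Calculate the Newton direction −H⁺ĝ by SVD least squares, since H may be singular. If H has negative eigenvalues beyond rounding error, take the eigenvector of the most negative one instead.
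3. Orthonormalize the chosen direction and ĝ to form Q, omitting a redundant column.
4. Find the exact minimizer of ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ ≤ Δ. The parameter change is DQq.
5. If a bound intervenes, select the truncated, constrained gradient or reflected step by best predicted decrease, permitting multiple reflections. Discard steps predicted to worsen the fit.

Retain plausible bounds, because widening or removing them generally hurts. For further gains, improve B itself. Begin with Gauss-Newton, update BFGS in the background, and switch for good after 50 consecutive iterations without a radius change. This helps modestly on average, but harms some models.

The evidence for the subspace default is mixed across labs, and its explanation is correlational. It also does not cover exact Hessians. Verify the choice by giving both solvers identical starts. Tally runs within two negative log-likelihood units of the best pooled value, and divide by all gradient evaluations used. Read the tally too, since early termination can disguise lost successes. Record how often H is indefinite and how often the actual-to-predicted decrease lies between 0.25 and 0.75, leaving Δ unchanged. Prefer the exact solver where it clearly wins.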